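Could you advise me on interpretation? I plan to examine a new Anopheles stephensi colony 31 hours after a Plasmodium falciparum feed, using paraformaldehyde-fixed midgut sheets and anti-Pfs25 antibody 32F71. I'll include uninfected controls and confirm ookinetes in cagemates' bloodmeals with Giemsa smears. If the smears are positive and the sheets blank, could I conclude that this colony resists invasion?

Reply: Most people would suspect a failed feed, but positive smears would exclude that.

My concern is that your specimen is treated before the probe meets it. An earlier reagent can leave a target unrecognisable, much as blocking a lipid-spotted membrane first can abolish genuine protein binding, possibly by covering the lipids. Your earlier reagent is the fixative, and it could make a susceptible colony look resistant.

So no, you couldn't. Clone 32F71 apparently doesn't recognise paraformaldehyde-fixed ookinetes, probably because its site is altered, and your uninfected controls would be blank regardless. Look for invasion in complete series of 2 µm Giemsa-stained sections at 28–32 hours. Use the antibody on unfixed guts at 56–62 hours to count early oocysts, and keep some cagemates for conventional counts on day 10.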